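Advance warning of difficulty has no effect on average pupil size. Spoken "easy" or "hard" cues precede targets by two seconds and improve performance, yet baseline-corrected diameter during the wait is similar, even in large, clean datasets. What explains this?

My best bet is that averaging misses late preparation. People tend to mobilise effort just before a predictable target, and the pupil lags, so dilation rate can differ before size does.

Fit a line to each participant's condition averages from about 700 ms before the target to 300 ms after (200 ms if it could trigger a light reflex), and compare slopes. That window is only a starting point, so first fix its start where the grand average begins its final rise, then check that modest shifts preserve the effect.

Three other things could hide a difference.

- The cue response may dominate. Both spoken words evoke a dilation peaking after roughly a second. Try a wait of four to six seconds with acoustically matched cues.
- Both cues may prompt preparation. "Easy" can raise the expectation of success while "hard" recruits effort. Add an uninformative cue and see whether both exceed it.
- Baseline correction may remove the effect. If difficulty is blocked or predictable, the difference can precede the cue. Compare uncorrected baselines, and randomise difficulty across trials.

Plot the hard minus easy difference through the whole trial, with and without correction. If neither this nor slope shows anything, run the longer wait with neutral cues and about 20% of targets omitted, which exposes late preparation without a target response.

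If the difference stays flat, use an equivalence test to bound it. People can adjust attention or response caution and save the effort for the target. A diffusion model of choices and response times, or the contingent negative variation in EEG, may then reveal what the cue changes.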